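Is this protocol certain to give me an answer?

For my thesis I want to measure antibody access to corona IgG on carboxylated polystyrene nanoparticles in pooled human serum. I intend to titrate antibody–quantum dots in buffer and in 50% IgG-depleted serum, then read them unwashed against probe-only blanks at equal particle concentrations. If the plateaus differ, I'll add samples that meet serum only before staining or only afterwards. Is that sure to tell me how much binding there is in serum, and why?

It is the right design for measuring your probe's binding in serum, and it narrows down the cause without fully identifying it.

On 200 nm polystyrene, expect the serum plateau to be around 5–20% of the buffer one, which is why buffer alone would mislead you. Make sure side scatter clears background, starting at 0.5 mg/mL for that size. Rematch concentrations after washing too, since each event sums many particles and a lost bit of pellet looks like lost signal.

A dim sample after earlier serum exposure points to epitope loss or lasting coverage. A dim sample after later exposure points to optical interference or loss of bound probe. For IgG on polystyrene, both stay near buffer level, showing that serum hinders binding while it is there.

The controls can't say whether serum acts on the particle or the probe. The soft corona of loosely held proteins probably screens the epitopes, but probe fouling or residual free IgG would give the same pattern.

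Run it as planned and report both plateaus with their media. If both controls match buffer, write that serum hinders binding of this probe.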